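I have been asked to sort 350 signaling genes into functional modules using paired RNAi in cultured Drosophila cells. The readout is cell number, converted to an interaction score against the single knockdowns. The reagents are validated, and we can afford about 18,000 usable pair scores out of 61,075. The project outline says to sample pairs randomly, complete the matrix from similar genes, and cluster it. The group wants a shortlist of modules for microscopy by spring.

My clusters will rest on a matrix that is about 70% predicted, so wrongly chosen neighbors could turn into false modules. Random sampling gives two genes only Nf² = 350 × 0.295², or about 30, partners in common. That probably makes the matching noisy. With this much missing, I should instead pair a random gene panel with everything.

A panel of m genes costs m(350 − m) + m(m − 1)/2 pairs, including those within it. Keeping at least 1,000 for testing allows m = 52, at 16,822 pairs. Every gene then gets compared over the same 52 partners.

I'll rank neighbors on those profiles and predict the gaps by regression on neighbors' scores. The spare 1,178 measurements will be random nonpanel pairs, used solely to check prediction correlation before I cluster. Modules resting on imputed positive interactions, or on genes unlike any panel member, need direct confirmation.

Support for this design is mixed, and it may not transfer to fly cells. First I'll look for a comparable dense map and repeatedly mask it both ways at our coverage.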